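Dear colleague,

Can a control be handled identically and still be wrong? Pharmacologists who measure metabolism by a drug's disappearance find that it can. Oily drugs also go missing in other ways, and for unknown reasons the amount differs between enzyme preparations, even with glassware and protein matched. Subtract the wrong preparation's loss and you create metabolism on paper. Equal handling doesn't guarantee equal background.

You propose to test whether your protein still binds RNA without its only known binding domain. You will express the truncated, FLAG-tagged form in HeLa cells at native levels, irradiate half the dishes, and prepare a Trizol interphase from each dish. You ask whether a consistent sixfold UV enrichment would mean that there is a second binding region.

Your inference also assigns the whole gap between two preparations to one process, so any difference in their backgrounds will be mistaken for it. For metabolised drug, read crosslinked protein, and for missing drug, read free protein caught at the interphase. In your system the direction is known. Irradiation creates complexes from all the cell's real binders, and their presence increases free-protein recovery. Your truncation could be entirely unable to bind and still be enriched, sending you after a region that doesn't exist.

The pharmacologist can give each preparation its own control tube. You can't, since withholding UV changes the background. Instead, isotope-label the cells by SILAC and put equal amounts of irradiated and unirradiated cells together before extraction. Then run equal aliquots with and without RNase and blot for FLAG, with the full-length protein as a positive control. Claim residual binding only if RNase strengthens the band at the truncation's own mass, and otherwise report it as unproven.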